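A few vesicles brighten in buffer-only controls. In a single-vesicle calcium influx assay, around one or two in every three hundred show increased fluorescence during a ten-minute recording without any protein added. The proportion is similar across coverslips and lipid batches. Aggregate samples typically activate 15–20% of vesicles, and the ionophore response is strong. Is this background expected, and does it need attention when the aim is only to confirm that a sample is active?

Yes, that background is expected, and it needs no troubleshooting for your purpose. One or two vesicles in three hundred is about 0.3 to 0.7%, so your samples at 15 to 20% are more than twenty times above it. Any preparation contains a few imperfect vesicles that let calcium in on their own. The steady rate across coverslips and lipid batches fits that explanation, and the strong ionophore response shows that the dye and calcium gradient are working.

Carry on as you are, with a buffer control in each session, recorded for the same ten minutes and scored with the same threshold. Report its percentage alongside the sample's. Subtracting it is optional, since it won't change the conclusion. I'd only look again if the blank climbed to a few percent or you needed to call a sample that barely exceeded it.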